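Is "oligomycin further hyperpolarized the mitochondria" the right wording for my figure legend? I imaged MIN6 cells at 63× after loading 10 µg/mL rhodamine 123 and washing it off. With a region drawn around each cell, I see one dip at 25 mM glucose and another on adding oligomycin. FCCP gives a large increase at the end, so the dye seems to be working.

Check the nuclei before writing that. Oligomycin can lower the quenched mitochondrial fluorescence that your analysis treats as constant, creating a false dip even when FCCP works.

Spatially high-pass filter the stack and make a maximum projection through time to find nuclear areas that mitochondria never cross. Measure these on unfiltered images as background-subtracted F/F₀, confirming that FCCP raises them. Plot the filtered mitochondrial signal separately. Keep your wording if the nuclei dim after oligomycin. If only the mitochondria and whole cells dim, the claim is unsupported.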